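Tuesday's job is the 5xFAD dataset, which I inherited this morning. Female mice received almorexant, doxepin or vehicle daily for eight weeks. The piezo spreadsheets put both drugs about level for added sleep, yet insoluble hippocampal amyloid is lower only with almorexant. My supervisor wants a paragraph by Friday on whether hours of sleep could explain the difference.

I only know that the sensors scored these mice alike. Doxepin can promote quiet wakefulness that registers as sleep, inflating its gain more than almorexant's. Subtracting vehicle won't help, because those controls weren't sedated.

Friday's paragraph will therefore say that hours of sleep could still explain the amyloid. I'll request EEG/EMG on comparable females under all three treatments, dosed exactly as before. Only if the confidence limits on the between-drug differences in total and NREM sleep are small against the gain will I argue that duration alone falls short.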